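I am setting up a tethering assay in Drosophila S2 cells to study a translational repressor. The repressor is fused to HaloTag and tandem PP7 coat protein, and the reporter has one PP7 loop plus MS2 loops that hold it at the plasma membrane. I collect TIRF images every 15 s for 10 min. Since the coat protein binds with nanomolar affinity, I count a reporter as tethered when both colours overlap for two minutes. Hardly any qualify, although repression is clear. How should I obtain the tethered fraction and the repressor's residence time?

The detail that stands out is the two-minute overlap demanded of a single loop. Despite its affinity in vitro, tandem PP7 coat protein can leave a loop in a live cell after about 3–4 s, with new molecules arriving repeatedly. Your frames would miss most such visits, and your rule would reject working reporters. Filling in the gaps would only join different molecules into one long event.

Make two separate measurements.

1. To score recruitment, label with about 100 nM bright far-red Halo ligand. Image every 2 s for 5 min, exposing the protein for 500 ms to blur unbound molecules and the RNA for 300 ms.
2. Call a reporter positive if it shows at least one overlap of 8 s or more. Calculate the fraction in each cell with more than 15 reporters. A loop-free control should be near zero, and about half is a reasonable starting expectation for one loop. This fraction counts reporters that were visited, and does not give time occupied.
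3. To measure residence, reduce the ligand to about 1 nM and use 100 ms protein exposures. Start with frames about 0.3 s apart, then adjust to a tenth of the pilot mean dwell or less.
4. Divide traces into on and off states with minimal gap bridging. Fit the on-times, allowing for the detection limit and truncated tracks. Leave out the 8 s rule, which would discard roughly nine visits in ten.
5. Repeat at several laser powers and with a loop mutant that binds about tenfold more weakly. If power matters little, the mutant shortens visits and the RNA stays visible, read signal loss as dissociation.

The few-second estimate rests on one construct in a human cell line, so your fly cells and repressor fusion need their own value. Be prepared to find that the repressor works while present only intermittently.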